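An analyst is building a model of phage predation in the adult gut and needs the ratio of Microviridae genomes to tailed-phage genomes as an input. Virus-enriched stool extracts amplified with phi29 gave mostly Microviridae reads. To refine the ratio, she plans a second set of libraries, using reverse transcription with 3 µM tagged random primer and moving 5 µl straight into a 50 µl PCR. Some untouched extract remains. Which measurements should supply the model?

The answer follows from how genomes become reads.

1. Let S and D be the amounts of single-stranded Microviridae DNA and double-stranded phage DNA. If their read yields per unit are a and b, the Microviridae share of these reads is f = aS / (aS + bD). Thus f / (1 − f) = (a/b)(S/D).

2. Phi29 favors small single-stranded circles, making a/b greater than one. It is tempting to set a near zero for the second protocol, sequence-independent single-primer amplification (SISPA), because it lacks second-strand synthesis.

3. Follow the first tag, however. Reverse transcriptase can copy DNA, and single strands accept primers at temperatures that leave duplexes closed.

4. Follow the second tag. Primer carryover is at most the original concentration times the transferred volume divided by the PCR volume: 3 × 5 / 50 = 0.3 µM. That working concentration could prime the return strand, giving a product tagged at both ends.

5. Consequently, a/b may be large again. This mechanism is untested, but direct SISPA does recover these viruses from enriched stool. Predict a similar or somewhat higher share than with phi29. Cleanup, or heat denaturation with tagged Klenow extension, could change that.

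6. Set the two methods' shares equal for one extract. S/D cancels, leaving only the statement that their relative yields match. Agreement therefore cannot reveal the true ratio or rule out an artifact.

7. Obtain the missing information independently. Map reads to the assemblies plus a gut virus catalog, choose the major phages in each group, and count their genomes by quantitative PCR in untouched extract, using standards of matching strandedness. Give the model that ratio, noting that it covers only the assayed phages. Known single- and double-stranded spike-ins can also estimate a/b.

The supporting evidence is thin and varies between laboratories. The analyst should check step 5 on a few donors, comparing each with their own phi29 library, before preparing the full set.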